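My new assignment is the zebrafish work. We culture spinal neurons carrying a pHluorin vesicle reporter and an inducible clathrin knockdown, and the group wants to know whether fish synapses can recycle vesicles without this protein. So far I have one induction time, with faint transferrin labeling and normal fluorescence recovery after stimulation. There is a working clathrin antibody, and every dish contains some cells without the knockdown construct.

Ordinarily I'd take the failed transferrin uptake as proof of adequate knockdown, but retrieval may simply need less clathrin. In mouse neurons it copes with about a quarter and collapses around an eighth, even at body temperature. Reports are mixed and fish may differ, so I must calibrate here.

I'll extend induction to at least 90% loss, sampling daily past 70%. Each time I'll divide background-corrected staining by that of construct-free neighbors, then graph uptake and retrieval rate against it. Unchanged retrieval would show tolerance only as far as I got.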